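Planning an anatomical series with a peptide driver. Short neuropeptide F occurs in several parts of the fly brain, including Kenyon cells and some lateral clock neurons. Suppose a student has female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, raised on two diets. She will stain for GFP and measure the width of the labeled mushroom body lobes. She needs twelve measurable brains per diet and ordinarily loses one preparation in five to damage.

The ordinary allowance for damage is sufficient. She should dissect 12/0.8, or fifteen brains per diet, adding a few spares if repeating the cross would be inconvenient.

Extra planning becomes necessary when a driver fails to reproduce the peptide's distribution in the cells being measured. For sNPF-GAL4, this concerns the s-LNv and LNd clock neurons. Although peptide maps predict four and two per hemisphere, detectable labeling is about zero in females and below 0.5 of each in males, on limited evidence from one line. The student's target, however, is the mushroom body, which this driver labels reliably. She can expect signal in essentially every intact preparation and has no need for clock markers or a larger series.

She should stain both diet groups together, confirm lobe labeling in the first mounted brains, and collect stacks with identical settings. With the files coded to conceal diet, she then measures each lobe at a fixed anatomical landmark. Averaging the two sides gives one value per lobe for each animal, and those values are compared between diets.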